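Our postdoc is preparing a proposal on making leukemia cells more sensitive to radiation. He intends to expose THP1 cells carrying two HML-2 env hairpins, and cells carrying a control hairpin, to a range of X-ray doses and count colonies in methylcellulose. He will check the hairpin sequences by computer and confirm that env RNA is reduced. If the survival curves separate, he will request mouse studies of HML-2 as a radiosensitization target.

The colony assay can show whether these hairpins change survival. The mouse request needs the further claim that HML-2 is responsible, and the proposed checks fall short of that.

In THP1 cells, RNA from HERV9NC, HERVK3 and HERV4 falls under at least one two-hairpin pool against HML-2 env. This happens in irradiated and unirradiated cells, and a search allowing a single mismatch gives no warning. The hairpins might act through partial matches, or loss of HML-2 might weaken signaling that sustains the other families, but neither explanation has been demonstrated. He needs to measure what his own pool does.

I would add the following work.

1. Select around five other retroviral families expressed in these cells, making sure that some are distant from HML-2.

2. Align and cluster the members of each family, and design primers to the least variable stretch of each cluster. Reject any pair that could amplify HML-2.

3. Perform RT-qPCR on knockdown and control cells in three biological replicates, at baseline and after X-rays. Begin with the cDNA from the env check, and include samples prepared without reverse transcriptase to detect DNA carryover.

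4. Estimate each family's change with a confidence interval. He may call the knockdown specific within this set if all intervals exclude a meaningful decline. A nonsignificant difference alone is insufficient.

5. If any family declines, make a separate line for each hairpin. Replace a hairpin that lowers other families when one with equal effect on HML-2 does not.

As long as other families are down, he should present the curves as survival after knockdown of several families, however clearly they separate.

My recommendation is to approve the colony assays with these additions, and to hold the mouse request until a survival difference appears with a knockdown that spares the other measured families.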